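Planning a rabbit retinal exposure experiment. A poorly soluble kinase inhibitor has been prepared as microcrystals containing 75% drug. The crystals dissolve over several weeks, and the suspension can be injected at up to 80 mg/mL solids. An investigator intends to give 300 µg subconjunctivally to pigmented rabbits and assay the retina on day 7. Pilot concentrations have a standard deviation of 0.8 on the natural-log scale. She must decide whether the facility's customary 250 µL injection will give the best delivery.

A broad bleb covers more sclera, but a compact one can deliver more drug. The suspected reason is that spreading also increases removal by conjunctival blood and lymph vessels. Begin, therefore, at the smallest reproducible volume, whose lower bound is:

Volume = dose/(drug fraction × maximum injectable solids concentration).

Here, 300 µg/(0.75 × 80 µg/µL) gives 5 µL. Verify the expelled dose by assay, inject posteriorly, and record reflux.

When volumes differ 20- to 100-fold, provisionally expect the smaller to give roughly 3- to 20-fold higher levels. This expectation rests on sparse evidence and identifies no optimum, so test 5 against 250 µL with drug and excipient masses fixed. For 80% power at two-sided 5% significance, each group needs about 1 + 16(s/ln R)² animals, where s is the log-scale standard deviation and R is the fold difference. Taking s = 0.8 and R = 3 gives ten, rounded up.

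Dissect the retina away from the choroid and pigment epithelium, where melanin-binding drugs accumulate, and include active metabolites in the assay.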